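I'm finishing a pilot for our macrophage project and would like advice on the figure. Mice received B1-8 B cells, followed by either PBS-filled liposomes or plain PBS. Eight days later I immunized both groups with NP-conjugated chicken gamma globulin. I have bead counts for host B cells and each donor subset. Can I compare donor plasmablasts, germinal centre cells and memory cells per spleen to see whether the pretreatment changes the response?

Yes, use cells per spleen. Counts can mislead when clodronate shrinks the entire B cell pool, making every subset look poorly primed. In that case, you would divide each subset by the same spleen's total B cells and report the loss separately, after checking for it, since laboratories' findings are mixed.

Your liposomes contain only PBS, so neither group received the drug responsible. Compare log-transformed counts, block by experiment if you ran several, and plot one point per mouse. Show your existing B cell totals alongside as a routine check.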